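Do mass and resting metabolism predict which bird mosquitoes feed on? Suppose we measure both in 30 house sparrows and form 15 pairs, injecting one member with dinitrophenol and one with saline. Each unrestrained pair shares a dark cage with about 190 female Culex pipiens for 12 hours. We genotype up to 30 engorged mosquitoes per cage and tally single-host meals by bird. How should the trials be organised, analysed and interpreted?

Run the experiment as 15 paired choice trials, and test whether differences in mass and resting metabolism between cage mates predict their shares of the blood meals. The pair is the unit of replication.

Measure mass and resting metabolism under the same conditions before injection. Pair birds of the same sex, confirm that their genotypes are distinguishable, and randomise which receives dinitrophenol. Start trials at the same evening hour with mosquitoes of similar age and hunger. Afterwards, sample engorged females at random, genotype them blind to treatment, and report how many mixed or unassigned meals were excluded.

For each cage, model meals from the treated bird out of all single-host meals, using beta-binomial or quasi-binomial regression. Use the treated-minus-control differences in mass and resting metabolism as predictors. The intercept then estimates the treatment effect for otherwise matched birds. Report odds ratios with confidence intervals.

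This structure matters because even 450 meals come from only 15 independent comparisons. Treating each mosquito as independent would overstate precision. Heavier birds also tend to use more energy in total, so fit both traits together and avoid adding further predictors to such a small sample. Dinitrophenol uncouples mitochondria, but its effect need not last all night, so the treatment term measures the effect of receiving the drug.

Could free movement spoil the comparison, given that birds can fend off mosquitoes? It would matter if the aim were to isolate attraction. Here the question is which bird gets fed on, and defence is a real part of that outcome, so unrestrained birds are appropriate.

A positive slope means that the heavier or metabolically faster bird supplies more meals, with the other trait held constant, and a negative slope means fewer. These slopes are associations, whereas the randomised drug effect is causal. Wide intervals spanning zero would leave modest effects unresolved.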